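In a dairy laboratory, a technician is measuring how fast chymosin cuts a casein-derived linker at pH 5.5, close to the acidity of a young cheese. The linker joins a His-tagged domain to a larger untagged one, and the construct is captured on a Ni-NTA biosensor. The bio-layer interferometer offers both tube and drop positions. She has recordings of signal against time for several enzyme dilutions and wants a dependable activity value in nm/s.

These recordings arise because the sensor reports the thickness of its protein layer. The layer thins when chymosin frees an untagged domain, but also when a whole molecule lets go of the nickel, which acid encourages. The balance is

observed loss = cleavage + release − recapture.

Recapture grows with the concentration of released protein, which is the amount released divided by the volume. A 250 µL tube dilutes that protein away, leaving a net leak of perhaps 2 to 3% a minute. Tubes look attractive because they avoid evaporation, but their uncorrected slopes overstate activity, especially for dilute enzyme.

A 4 µL drop is about sixty times smaller, so recapture can plausibly offset release. Untagged domains cannot be recaptured. The balance then reduces to observed loss ≈ cleavage. Rebinding is an inferred explanation, but the practical expectation is a level trace in a drop without enzyme.

Large volumes are therefore for clearing protein, and small ones are for measuring. With a single buffer and shaking at 2200 rpm, she should begin with a 30-second tube baseline, then load to saturation from a 4 µL drop, starting at 14 µM for 60 seconds. A 60-second tube wash clears the excess and need not flatten. She should then wash for 30 seconds in a new 4 µL drop, which arrests the decline and lets the transfer offset settle. Finally, she swaps that drop for 4 µL of chymosin and fits the linear region at around 2 to 10 seconds:

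activity = −Δsignal/Δtime − blank rate.

That blank must also come from a drop, because tube drift describes a different balance. She should hold loading constant, use dilutions whose rates are proportional to enzyme, and expect the tagged domain to leave a residual signal.

Level drops have been shown only briefly and in high-salt buffer, so her own buffer and pepstatin-inhibited enzyme, with solvent matched in the final wash, must read nearly flat throughout. Drops should last under about five minutes. If lower pH or a chelator keeps the blanks falling, she needs another way to anchor the substrate.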